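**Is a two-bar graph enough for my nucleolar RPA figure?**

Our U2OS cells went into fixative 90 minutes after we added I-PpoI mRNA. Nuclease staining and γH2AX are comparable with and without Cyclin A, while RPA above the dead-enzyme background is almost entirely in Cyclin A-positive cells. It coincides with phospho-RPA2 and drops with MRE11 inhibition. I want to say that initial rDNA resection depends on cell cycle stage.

**Best answer:** The standard figure compares the groups at one time, and its weakness is that a late sample can hide a difference in onset. From about four hours after transfection, G1 cells also build up nucleolar RPA, perhaps because the enzyme keeps cutting repaired sites. Two bars from hour six can thus understate stage dependence.

Your cells were fixed at 90 minutes, so that concern does not apply. S/G2 signal is already detectable, and the matching damage and nuclease staining show that the G1 cells were cut too. Your inhibitor and phosphorylation controls support reading the RPA as resection.

Go ahead with two bars. For each Cyclin A category, calculate 100 × RPA-positive damaged cells ÷ all damaged cells, including foci both inside and bordering nucleoli. Overlay the values from independent transfections and compare them as pairs. Put the fixation time in the legend and keep the word "initial" in your conclusion, since the figure makes no claim about what G1 cells do later.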